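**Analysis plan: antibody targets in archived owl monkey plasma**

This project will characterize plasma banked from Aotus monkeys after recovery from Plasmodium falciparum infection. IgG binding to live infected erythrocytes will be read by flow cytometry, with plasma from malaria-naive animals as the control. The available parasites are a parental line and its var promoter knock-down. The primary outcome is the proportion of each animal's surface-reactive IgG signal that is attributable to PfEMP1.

Simply subtracting the knock-down signal would probably put this outcome too low, because the knock-down appears to display residual PfEMP1. The share assigned to other antigens could be roughly doubled.

**Baseline.** Intact knock-down trophozoites will therefore receive 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, followed by inhibitor and washing. This concentration generally removes PfEMP1 while reportedly sparing RIFINs, which 1 mg/mL would cleave. Both lines will be stained in parallel at 1:10, with and without digestion.

**Calculation.** Signals will be corrected for uninfected cells and naive plasma. For reactive animals, the primary outcome will be (P − T)/P, where P is mock parental binding and T is digested knock-down binding. Substituting the mock knock-down for T will give a conservative secondary estimate.

**Validation.** The approach has only slender support, from human sera. We will check that both lines approach a common floor over 0, 5 and 10 µg/mL, and that RIFIN and STEVOR remain intact on Western blots. Resistant PfEMP1 would invalidate the correction, and loss of other antigens would inflate the outcome.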